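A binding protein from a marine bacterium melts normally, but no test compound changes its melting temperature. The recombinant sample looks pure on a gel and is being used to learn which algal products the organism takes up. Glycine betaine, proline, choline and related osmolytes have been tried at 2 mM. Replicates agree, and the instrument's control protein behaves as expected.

**Possible cause:** A metabolite from the expression host or broth may still occupy the site. This explanation rests on indirect evidence from a few proteins.

**Remedy:** Dialyse with vigorous mixing through about four lots of fresh buffer, then repeat the osmolyte plate before ordering other compounds. Include some original stock to see whether treatment made the difference. A previously invisible ligand may now add around 10 °C. Do not skip this because the compounds were in large excess, since false negatives occur even where equilibrium calculations predict stabilisation.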